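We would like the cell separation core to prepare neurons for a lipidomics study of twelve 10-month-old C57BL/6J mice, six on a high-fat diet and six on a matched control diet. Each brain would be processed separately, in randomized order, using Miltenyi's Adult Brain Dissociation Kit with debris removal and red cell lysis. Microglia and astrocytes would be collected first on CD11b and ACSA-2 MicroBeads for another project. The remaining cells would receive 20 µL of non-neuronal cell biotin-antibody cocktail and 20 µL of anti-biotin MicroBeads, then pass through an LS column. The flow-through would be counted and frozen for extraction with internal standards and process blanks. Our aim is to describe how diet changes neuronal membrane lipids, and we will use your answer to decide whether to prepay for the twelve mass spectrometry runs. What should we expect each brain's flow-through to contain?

The flow-through is defined by what fails to stick to the column, so nothing in this procedure positively selects a neuron. That matters at ten months, when neurons have long processes woven through heavily myelinated tissue. Dissociation tears off most axons and dendrites and kills many of the cells, while smaller non-neuronal cells tend to survive better. Even efficient depletion could therefore leave neurons in the minority.

I am less worried about the 20 µL reagent volumes, since the cells remaining from one adult brain after two selections should be within their capacity. Those selections also remove most microglia and astrocytes, and lysis should deal with red cells. However, the extra handling is likely to cost more neurons, and any oligodendrocyte, vascular or ependymal cells that label weakly will pass through, although results on such carryover are mixed, with some laboratories reporting high neuronal purity.

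My larger concern is material that is not a cell at all. Debris removal is incomplete, and unlabeled myelin fragments, nerve terminals and broken membranes follow the same route as neurons. They add nothing to an accurate cell count, yet all contribute to the extract. Myelin is so rich in lipid that a little could outweigh a small harvest of cell bodies. Your blanks and internal standards cannot correct for this, because it is real brain lipid. Randomization protects against processing order, but a diet effect on myelin or cell survival could still look like a change in neuronal membranes.

I would therefore expect a small, variable number of neuronal cell bodies, many damaged, mixed with residual non-neuronal cells and membrane debris. I cannot predict the proportions, but I am fairly confident that you could not assume the lipids were mainly neuronal.

I would not prepay for the twelve runs. First put one or two spare brains of the same age through the whole sequence, and examine the flow-through with a viability dye, a nuclear stain, a positive neuronal marker and a myelin stain. Commit the study animals only if intact neurons dominate, myelin is scarce and the yield meets the facility's minimum.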